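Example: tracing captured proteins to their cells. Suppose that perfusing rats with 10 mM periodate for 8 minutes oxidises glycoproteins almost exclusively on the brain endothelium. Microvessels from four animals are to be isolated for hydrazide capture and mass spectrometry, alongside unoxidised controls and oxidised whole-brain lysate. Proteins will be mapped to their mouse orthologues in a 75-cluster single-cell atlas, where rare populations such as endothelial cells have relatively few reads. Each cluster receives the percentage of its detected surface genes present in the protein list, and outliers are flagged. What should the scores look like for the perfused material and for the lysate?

The signal begins as aldehydes on endothelial glycans. Vessel isolation discards most neural tissue but retains pericytes and astrocyte endfeet, whose unoxidised proteins should wash off the hydrazide beads. The unoxidised controls reveal what remains by adsorption. In the lysate, periodate reaches every cell type, so capture follows abundance and is dominated by neurons and glia.

Mass spectrometry then loses scarce proteins, and orthologue mapping drops a few more, with little reason to create an endothelial preference. At the atlas, each surviving protein is credited to every cluster expressing its gene. Shared proteins therefore give all clusters a baseline and lift related vascular cells, even with perfectly selective labelling.

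The final division deserves a closer look. A shallowly sequenced cluster retains mainly its highly expressed genes, whose products are also likelier to be detected, so its percentage could be inflated. However, missing genes leave the numerator as well as the denominator, and only that abundance bias remains. To manufacture an endothelial outlier, it would have to exceed the spread across 75 clusters, including other rare populations. It should also raise endothelial scores against the lysate list. A modest lift is plausible, but it is unlikely to rival the effect of a list drawn almost entirely from endothelium and rich in its distinctive transporters and adhesion proteins. Downsampling clusters to equal depth would measure it.

The perfused material should therefore show endothelial clusters as clear high outliers, well short of 100%, with pericytes and other vascular clusters possibly intermediate and most neurons and glia low. The lysate should give a broader, flatter distribution, perhaps favouring neural clusters, without a comparable endothelial peak. Unoxidised controls should score near zero. That contrast would support endothelial origin for the list as a whole, although it would not assign every individual protein.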